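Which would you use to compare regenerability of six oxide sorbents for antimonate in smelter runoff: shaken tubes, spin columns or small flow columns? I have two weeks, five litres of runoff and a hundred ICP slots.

I'd use shaken tubes. You can run all six sorbents in parallel with equal contact times, and differences in particle size won't cause clogging or channelling. Load them with the actual runoff, because saturating with strong antimonate stock can give a different regenerability and even a different ranking.

1. Filter the runoff and measure antimony and pH first. Start with about 50 mg of sorbent in 40 mL, adjusting the dose to aim for 30 to 80% removal, so that uptake is measurable and loading is realistic.

2. Run duplicates, shake overnight, centrifuge and keep the supernatant. Rinse briefly with water, and weigh the tubes wet to correct for retained liquid.

3. Strip with two 10 mL portions of 0.1 M NaOH for two hours each, and pool them. Rinse, then recondition to the runoff pH with dilute acid. Use milder base for alumina or other oxides that dissolve in caustic.

4. Complete three cycles, which takes about 1.5 litres. Analysing each supernatant and strip uses 72 slots.

5. Spend 12 slots on digests of the final solids to close the mass balance, and the remaining 16 on feed, sorbent-free controls, blanks and spikes. Use a digest containing HCl, since nitric acid alone can lose antimony.

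Rank them by the antimony released per gram in cycle three, alongside percentage recovery and retained uptake. A sorbent that binds very little can look excellent on recovery alone. Ask for arsenic and each sorbent's own metal in the same ICP runs, which reveals competition and dissolution without extra slots.

Small flow columns are better if you already have granular media and need breakthrough or eluent volumes for design. To try your best two that way, drop the digests of the four losers and use those slots with the leftover runoff. Spin columns help when sorbent is scarce, but their short contact time penalises slow materials.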